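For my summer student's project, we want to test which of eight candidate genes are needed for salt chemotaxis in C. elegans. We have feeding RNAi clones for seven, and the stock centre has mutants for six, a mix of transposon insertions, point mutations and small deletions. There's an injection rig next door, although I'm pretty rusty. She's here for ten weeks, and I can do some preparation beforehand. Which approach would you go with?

I'd use the mutants. Most neurons respond poorly to feeding RNAi, so a negative result would tell you little, and sensitised strains can have behavioural quirks of their own.

Check each allele on WormBase before ordering. Favour coding deletions and early stops, since missense changes and transposon insertions may leave function, and get second alleles where possible. For the two missing genes and any doubtful alleles, try the Japanese National BioResource Project. Fill remaining gaps with CRISPR deletions or stop cassette insertions, asking your neighbours or a company to inject Cas9 protein and guides with a dpy-10 co-CRISPR marker. If that isn't feasible, use RNAi in a strain expressing SID-1 in neurons, such as TU3401, and treat negatives as inconclusive.

Start two or three months ahead if you can. Confirm genotypes, outcross heavily mutagenised strains about four times and freeze everything. If time is short, screen first and outcross only the hits. Above all, get the assay working yourself, with N2 and a che-1 mutant as the defective control.

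Use well-fed, synchronised young adults grown at 20°C. Form a gradient overnight on salt-free assay agar using a plug containing 50 to 100 mM NaCl, and put azide at the salt and control spots. Wash the worms three times, add 100 to 200 per plate and count after 30 to 60 minutes. The index is the number at salt minus the number at control, divided by the total. Run three plates per strain on at least three days, blinded, with both controls each day. Keep washes brief and growth plates consistent, because starvation and previous salt exposure change the preference.

That gives her two weeks to learn, four to screen and four to confirm hits with a second allele or rescue. Have her also check movement and attraction to diacetyl in any hits, so that a sluggish or generally defective worm isn't mistaken for one that can't taste salt.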